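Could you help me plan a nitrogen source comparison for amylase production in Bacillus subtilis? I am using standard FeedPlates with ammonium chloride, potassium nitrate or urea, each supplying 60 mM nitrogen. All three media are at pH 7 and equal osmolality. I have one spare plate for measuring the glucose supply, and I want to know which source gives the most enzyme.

Most people would run one calibration in matched buffer, but that overestimates the ammonium arm's feed about twofold. Ammonium roughly halves assayable glucose delivery, plateauing beyond about 20 mM, perhaps through a reaction inside the matrix. Urea and potassium nitrate do not, so your comparison also changes carbon supply.

Split the spare plate among all three uninoculated media. Sample triplicate wells over time, correct for evaporation, and fit each medium's slope and intercept before saturation. For more equal feeds, consider the high-release silicone, which ammonium, pH and osmolality hardly affect, and calibrate it likewise.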